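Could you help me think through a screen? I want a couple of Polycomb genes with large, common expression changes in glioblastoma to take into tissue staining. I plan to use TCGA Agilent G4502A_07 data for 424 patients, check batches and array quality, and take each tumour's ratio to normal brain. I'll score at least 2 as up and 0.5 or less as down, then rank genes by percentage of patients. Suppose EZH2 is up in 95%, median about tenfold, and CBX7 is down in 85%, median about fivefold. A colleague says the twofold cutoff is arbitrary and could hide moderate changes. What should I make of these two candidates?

I first ask what sits in the denominator. These are two-colour arrays, with samples measured against a common reference RNA. Dividing tumour by normal brain from the same platform cancels that reference and most probe-specific effects. Any error in the small normal group would not cancel, because it shifts every patient's ratio together. Still, bringing the medians back to your cutoffs would take a fivefold error for EZH2 and a 2.5-fold error for CBX7. Residual batch or tissue-handling effects are unlikely to be that large after your checks, and a general scaling error could not produce changes in opposite directions.

Then I ask what else differs between the tissues. Normal brain is rich in neurons and mature glia and barely divides, whereas glioblastoma is proliferative and contains many myeloid cells. EZH2 tracks proliferation, and some of the CBX7 decrease could reflect the scarcity of differentiated cells. This could explain a substantial part of either change, so I would not infer a causal role. It does not undermine your choice, though, because you want differences between tissues, and staining will show which cells account for them.

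Your colleague is right that twofold is arbitrary, and a consistent 1.5-fold change would be missed. That would matter for a complete catalogue, but you want a couple of large, common changes. With medians of tenfold and fivefold, moving the cutoff to 1.5 or 3 would alter the percentages while leaving both genes changed in most patients.

I would take both forward as sound candidates. I expect many more EZH2-positive nuclei in tumours and weaker or less frequent CBX7 staining, although protein need not match the RNA fold changes. Use validated antibodies, include normal grey and white matter on the same runs, and stain an adjacent section for Ki-67 to see how closely EZH2 follows proliferation.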